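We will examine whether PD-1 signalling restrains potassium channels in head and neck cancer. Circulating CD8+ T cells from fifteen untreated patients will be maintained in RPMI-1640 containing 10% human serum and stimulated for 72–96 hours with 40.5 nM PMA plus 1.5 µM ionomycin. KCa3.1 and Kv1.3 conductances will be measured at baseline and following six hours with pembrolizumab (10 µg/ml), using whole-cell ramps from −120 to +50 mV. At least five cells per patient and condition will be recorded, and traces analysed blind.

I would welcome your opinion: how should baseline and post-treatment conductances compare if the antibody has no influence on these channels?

Let's follow a cell from flask to pipette and ask what, besides PD-1 blockade, could separate our two measurements.

We start with PMA and ionomycin. Besides activating the cells, PMA modulates channels through protein kinase C, and ionomycin raises the calcium that opens KCa3.1. But both groups share that history, along with the solvent and medium. Once we break in, the pipette solution sets free calcium, normally around 1 µM for measuring KCa3.1. With the same washing, coverslip coating and recording solutions, these effects fall on both sides.

Next we add the antibody, which brings an Fc region and formulation ingredients. Our 10% human serum already supplies roughly 1 mg/ml IgG, a hundred times the added dose, and pembrolizumab is an IgG4 with weak effector activity. If we use the 25 mg/ml clinical stock, we dilute it 2,500-fold, leaving roughly 0.08 µg/ml polysorbate, 4 µM histidine and under 0.1 mM sucrose. That is too little to disturb membranes or osmolarity in this medium.

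Finally, our treated cells are six hours older. Activation increases cell size and KCa3.1 expression, so could we mistake that rise for a drug effect? It would matter on the first day, but by 72–96 hours most of the induction has happened. Further drift should be small beside the variation between cells.

So, if pembrolizumab has no influence, we expect baseline and six-hour conductances to be essentially the same for both KCa3.1 and Kv1.3. Individual cells will differ, but the within-patient differences should scatter around zero, with post-treatment to baseline ratios near one.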